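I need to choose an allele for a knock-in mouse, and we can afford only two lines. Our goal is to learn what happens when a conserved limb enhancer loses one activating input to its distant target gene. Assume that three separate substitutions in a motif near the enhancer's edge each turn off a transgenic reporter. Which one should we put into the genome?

First establish whether those alleles represent the loss you want to study. At one site in the mouse Shh limb enhancer, substitutions eliminate reporter activity that survives removal of the whole region, likely because the faulty stretch inactivates its surroundings. If yours behaves that way, you could attribute a striking phenotype to the wrong cause.

Run two nested truncations past the motif beside your intact and substituted reporters. If they also reduce activity, lost activation is supported, allowing for the other sites removed, and you can knock in two different substitutions.

If they stay active, invert the local segment with and without a substitution, trying different endpoints. Rescue with a working unmutated inversion means arrangement matters. Also mutate flanking sites alone and with the substitution, particularly if inversion fails. A rise in expression would suggest a repressor that your motif normally counters.

In that case, spend one line on a substitution and one on the truncation. An enhancer can drive a nearby reporter normally yet lose most of its distant gene's expression. Order the reporter truncations now, and choose the mice afterward.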